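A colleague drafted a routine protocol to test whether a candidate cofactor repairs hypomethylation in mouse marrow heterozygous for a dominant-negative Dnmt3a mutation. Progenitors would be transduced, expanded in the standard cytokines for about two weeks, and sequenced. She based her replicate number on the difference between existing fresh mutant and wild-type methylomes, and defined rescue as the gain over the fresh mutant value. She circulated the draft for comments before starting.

These cells still have one normal Dnmt3a allele, and they will spend two weeks in cytokines. A dominant-negative mutation leaves some activity, and such cells recover part of their methylation even with an empty vector. The likely explanation is that culture maintains high DNMT3A expression. As written, the protocol would credit that recovery to the cofactor, while having too few replicates to isolate its real effect.

The essential revision is an empty-vector arm harvested alongside the treated cells, with the expectation that it will end above fresh mutant marrow.

She should keep the fresh methylomes for selecting regions and apply that selection unchanged to all cultures. Writing M and W for the fresh mutant and wild-type means, each culture has corrected (sample − M)/(W − M) of the defect.

Next, she should obtain this fraction, f, from an empty-vector pilot of full length, and predict the control as C = M + f(W − M). Lacking a pilot, she can assume a quarter to a half and design for a half, stating clearly that this is an assumption.

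The replicate number then needs recalculating. Successful rescue ends near wild type, so W − C is the most she should expect. With variance unchanged, the requirement rises by about 1/(1 − f)², which is fourfold at a half. Her final measure should be (treated − C)/(W − C), with the observed control substituted for the predicted one.

For validation, she needs a wild-type DNMT3A arm to show that rescue is achievable, and Dnmt3a-null cells with and without the candidate. A true DNMT3A cofactor should do nothing there, and null controls should stay nearly flat. A rise would call for checking coverage of the deleted exons for incomplete deletion.

Support for the drift is still narrow. Different media, culture lengths, transplanted cells or leukaemias would each need their own baseline measurement.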